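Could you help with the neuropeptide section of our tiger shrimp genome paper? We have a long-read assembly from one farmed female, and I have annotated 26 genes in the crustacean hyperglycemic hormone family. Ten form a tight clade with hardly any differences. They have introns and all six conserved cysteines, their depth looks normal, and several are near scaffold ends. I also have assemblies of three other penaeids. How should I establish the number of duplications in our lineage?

First find out what larger sequence those ten genes belong to. Shrimp genomes can hold many copies of an endogenous nimavirus that carries host-like genes, including this hormone family. One viral gene could thus be annotated ten times, with introns, cysteines and depth all looking normal.

1. Compare the loci with available endogenous virus and repeat sequences, and align their flanks with each other. If similarity continues through neighboring genes, do not purge the scaffolds as haplotypes, since they may share a larger element.

2. If that element is unknown, collect genomic BLASTN matches, build a consensus and extend it stepwise in both directions to the termini. Allow for hundreds of kilobases, aiming for three supporting loci throughout. Keep contigs that look nonviral, or you may lose the host-like regions.

3. Annotate the consensus, allowing spliced genes. Seek viral polymerase, capsid and envelope genes with protein and profile searches, as amino acid identity may be under 30%.

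4. Map the consensus to your assembly and intersect the matches with all 26 genes. Set the cutoff from the identity distribution. Above 95% nucleotide identity can suit recent insertions.

5. Divide the total nonoverlapping matched length by the consensus length. Cross-check this copy number against half the number of element-host junctions, looking in telomeric repeats too. A value near ten would suggest that the element explains your clade, but verify that every member lies inside it.

6. List virus-borne genes separately, omit them from host gains and losses, and label ambiguous fragments unresolved. Repeat this for the other three penaeids, which may carry very different amounts of the virus. Then assess allelism and duplication among the remaining genes.

Evidence for this kind of inflation is narrow and its frequency is unknown, so let your own flanks decide. Old, degraded insertions may resist reconstruction, while copies in ordinary host sequence with no link to an element get the usual analysis.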